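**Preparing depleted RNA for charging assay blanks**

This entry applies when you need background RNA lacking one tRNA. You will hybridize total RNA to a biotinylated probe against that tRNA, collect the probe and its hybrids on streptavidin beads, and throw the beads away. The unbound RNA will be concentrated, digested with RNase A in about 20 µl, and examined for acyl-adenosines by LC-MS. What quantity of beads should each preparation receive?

1. Confirm that the beads leave before digestion. Surplus beads cost signal when tRNA is digested on them in a small volume, as is established for *E. coli* phenylalanine tRNA with one bead product. Here they carry only waste, so that concern does not apply.
2. Add the usual excess of capacity over probe, because uncaptured hybrids would contaminate the blank.
3. Separate the beads fully and transfer the liquid, so that the unwanted tRNA stays behind.
4. Concentrate and digest as normal, and keep the same generous bead margin in every batch for consistency.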